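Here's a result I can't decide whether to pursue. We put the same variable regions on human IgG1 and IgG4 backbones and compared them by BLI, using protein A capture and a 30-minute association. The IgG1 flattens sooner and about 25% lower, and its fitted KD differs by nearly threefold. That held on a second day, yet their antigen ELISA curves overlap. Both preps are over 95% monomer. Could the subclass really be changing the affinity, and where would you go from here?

My best bet is a difference in capture rather than affinity. Constant regions can influence binding, but a lower, earlier plateau is easily produced by antibody leaving the protein A and would repeat on a second day. The ELISA doesn't settle it, because avidity and antibody depletion can hide a threefold difference. I'd give it one or two more experiments.

First, check the loading heights in your existing runs. If the IgG1 loaded about 25% lower, that explains its plateau, and a sparser surface can also equilibrate sooner because it is less limited by antigen transport. Divide each response by its loading height and see whether the plateaus converge.

Next, look for antibody loss. Over 30 minutes, even a slow loss can cancel late binding, creating an early plateau and distorting the fitted rates. Each antibody needs its own loaded sensor in buffer as a reference, but some antibodies leave protein A faster once they bind antigen, which that reference misses. Whether subclass affects this is uncertain, so load both equally and record for up to two hours in your top antigen concentration, an unrelated protein and buffer. A raw trace that peaks and then falls faster than the reference, only with antigen, indicates induced release. If loading and loss match, the IgG1 prep may contain less active antibody, which SEC won't reveal, although that alone would change the height and leave the KD alone.

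If you see no induced release, rerun both on one plate, loaded to matched heights of about 0.5 and 1 nm, with a 10-minute baseline and those references. Use one antigen series spanning roughly 0.1 to 10 times KD, with a 5 to 10 minute association and enough dissociation to see at least 5% loss. Fit globally and compare on-rates and off-rates separately. If the gap falls within your usual replicate scatter, drop it.

If it persists, or either antibody shows induced release, run that comparison with both coupled covalently to amine-reactive sensors, ideally with independent preps. Lightly biotinylated antibodies on streptavidin are an alternative, as are anti-human Fc sensors if they pass the same release test. Should your antigen be multivalent, compare Fabs against immobilized antigen instead, since the different hinges can alter bivalent binding without changing the affinity of either site. A threefold gap that survives those changes is worth pursuing, and I'd confirm it by solution equilibrium titration.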